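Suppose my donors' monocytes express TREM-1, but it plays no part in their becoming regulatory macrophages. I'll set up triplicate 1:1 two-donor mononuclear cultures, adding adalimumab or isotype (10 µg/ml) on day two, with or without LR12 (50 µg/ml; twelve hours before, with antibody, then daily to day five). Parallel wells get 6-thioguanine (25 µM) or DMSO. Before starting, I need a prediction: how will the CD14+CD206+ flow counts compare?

I begin with what lands in the gate: recovered monocyte-derived cells that retain CD14 and express CD206. Mixing two donors activates T cells, and adalimumab, by binding TNF and engaging Fc receptors, promotes this macrophage phenotype. Some CD206 appears through culture alone, so I expect a background in the isotype wells. Merely expressing TREM-1 contributes nothing to either stain.

Could LR12 fail to inhibit at this dose? It is a short-lived decoy peptide, so incomplete coverage between additions is possible. But if TREM-1 plays no part in this differentiation, full blockade and failed blockade give the same count. That would matter when arguing backwards from a null result, but it does not change this prediction. To shift the counts, LR12 would need a separate effect on survival, adhesion or marker expression, and I see no particular reason to expect a substantial one from a clean preparation.

I also wonder whether 6-thioguanine changes what a count means. At 25 µM it should suppress or kill many proliferating lymphocytes, while largely non-dividing monocytes are less vulnerable. Halving the other cells would nearly double the macrophage percentage without producing any new macrophages. I would therefore read viable cells per well, including the adherent ones, alongside percentages. This affects the size of the thioguanine effect, but applies equally with and without LR12.

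My prediction is that adalimumab will give more CD14+CD206+ cells than isotype, and that LR12 will leave both essentially unchanged, preserving the adalimumab increase. DMSO wells should resemble their counterparts without solvent. Thioguanine with adalimumab will probably give the highest CD14+CD206+ proportion, with a smaller and less certain gain in absolute number. Wherever wells differ only by LR12, I expect matching counts within ordinary well-to-well variation.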